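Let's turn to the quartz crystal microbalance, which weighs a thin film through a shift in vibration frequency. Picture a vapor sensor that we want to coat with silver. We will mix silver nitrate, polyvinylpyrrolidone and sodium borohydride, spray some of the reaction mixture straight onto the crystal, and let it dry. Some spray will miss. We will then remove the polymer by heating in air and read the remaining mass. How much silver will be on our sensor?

At most, the mass you just read. The crystal responds to everything stuck to it, and borohydride turns into sodium borate, which heat dehydrates but does not burn away. In polyvinylpyrrolidone-capped silver powders made with borohydride and precipitated with acetone, that salt remains even after repeated water and acetone washes. We can't borrow a percentage from those powders for our film, but notice that we have no purification step at all. Any borate that lands will be counted as metal.

Could we calculate from the silver nitrate instead? For a known volume of uniform dispersion, certainly. Here we don't know how much spray arrives.

So coat a spare crystal, heat it identically and record its film mass. X-ray diffraction on a thicker, unheated deposit can reveal borax or the related borate tincalconite, though it misses noncrystalline salt. The deciding step is to digest the spare film in nitric acid and measure both silver and boron by plasma emission, using a crystal with silver-free electrodes. Divide silver mass by film mass, and multiply your sensor's reading by that fraction.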